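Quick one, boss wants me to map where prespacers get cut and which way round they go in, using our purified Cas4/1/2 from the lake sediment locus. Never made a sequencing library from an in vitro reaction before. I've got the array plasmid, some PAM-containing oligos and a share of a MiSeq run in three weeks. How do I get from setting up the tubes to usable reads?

I'd PCR across the integration junctions and sequence the amplicons. Each junction gives the trimmed end, and the strand joined gives orientation.

1. Order primers now, with Illumina adapter tails. Pair a primer matching each prespacer strand, well inside the expected cuts, with one in the leader and one in the first spacer, giving four PCRs.
2. Anneal prespacers with the PAM complement in a 3′ overhang. Try 500 nM complex, 100 nM prespacer and 5 nM supercoiled plasmid in 20 mM HEPES pH 7.5, 100 mM KCl, 1 mM DTT and 5 mM MnCl2 for an hour at 37 °C. Include no-protein and mutated-PAM controls, plus no-Cas4 if possible. If the proteins were purified separately, also try giving the prespacer 30 minutes with about 5 µM Cas4 alone first, since Cas1 can block trimming in type V-A (Cas12a) systems.
3. Stop with EDTA and proteinase K, then clean up thoroughly, since leftover oligos can prime artefacts.
4. Run 20 to 25 high-fidelity cycles. Sanger-check a protein-dependent band in week one.
5. Bead-purify, index for eight cycles, purify again, quantify and pool. Agree indices and 15 to 20% PhiX with the run's owner.
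6. Aim for 50,000 paired 150-base reads per sample, then count the last prespacer base and first plasmid base at each junction.

Separate PCRs amplify unequally, so measure orientation ratios by qPCR. These reads also include half-site products and miss unintegrated cuts. To see all the cuts, run labelled prespacer on a urea gel.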